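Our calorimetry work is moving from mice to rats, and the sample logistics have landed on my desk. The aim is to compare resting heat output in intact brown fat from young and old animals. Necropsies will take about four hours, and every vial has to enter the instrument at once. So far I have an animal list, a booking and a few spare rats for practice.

My starting choice for those four hours is nutrient-containing DMEM at 37 °C. Mouse brown fat keeps its basal output that way for up to six hours, whereas ice, even with preservation buffer, can cost about half despite rewarming. I cannot assume rats behave identically. With the spare animals, I will run warm-held pieces beside freshly cut ones and calculate the held-to-fresh ratio of basal heat per gram, with its confidence interval. An isoproterenol challenge would not settle the matter, because tissue with a depressed baseline can still respond fully.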